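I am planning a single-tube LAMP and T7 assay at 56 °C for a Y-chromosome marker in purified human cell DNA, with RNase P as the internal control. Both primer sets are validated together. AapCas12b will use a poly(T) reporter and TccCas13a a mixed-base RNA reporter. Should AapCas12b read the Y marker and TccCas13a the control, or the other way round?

Primer competition is what people usually raise, but your joint validation answers that. The choice turns on having two cutting enzymes in a common pool of reporters. If one accepts both substrates, its target gets reported twice, and the harm depends on what you take the second signal to mean.

In this pair, activated AapCas12b can cut the mixed-base RNA as well as its DNA reporter. Give it RNase P and it will be active in every valid sample, so cells without a Y chromosome could read as positive. Give it the Y marker and any stray cutting merely lights the control in a sample already shown to contain amplifiable human DNA.

Take your first option. Count a Y signal as a valid positive, control alone as a negative, and no signal as an invalid test.

Experience with these enzymes is inconsistent, and some groups report no interference, so find out what yours do. Before running samples, add abundant synthetic Y target alone to the full mixture and compare the RNA channel with a no-target tube. Male genomic DNA won't serve, because it contains both targets. If that channel lights, TccCas13a must remain confined to the control. For any second independent marker, use HheCas13a with 1 µM poly(U) reporter, which AapCas12b spares, after confirming that your primers and guide give it a usable one-pot signal.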